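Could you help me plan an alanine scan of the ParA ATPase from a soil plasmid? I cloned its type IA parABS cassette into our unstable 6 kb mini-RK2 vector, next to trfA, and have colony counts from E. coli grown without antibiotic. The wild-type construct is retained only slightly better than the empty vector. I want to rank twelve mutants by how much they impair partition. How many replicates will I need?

Fix the wild-type construct before making mutants. ParB spreads from parS and can silence neighbors such as trfA, so your ranking could mix partition defects with replication effects. More replicates cannot separate them.

1. Place one symmetric, high-affinity lac operator on each side of the complete cassette, including its promoter and parS. Leave the origin, trfA, marker and reporter outside.
2. Add lacIq to the backbone. This is essential because bound LacI forms the barrier, and the host's supply may be too small. With operators alone, a working cassette can look like empty vector, whereas extra repressor can let most cells keep it.
3. Grow without lac inducers.
4. Compare empty and wild-type vectors, each with and without lacIq, and check copy number by qPCR. Support for this design is narrow, so you need these controls. Stabilization only with lacIq suggests that spreading hid the activity.

Once wild type clearly beats its matched empty vector, build the mutants in that backbone. Start with three independent cultures each, and rank them by the fraction of colonies retaining plasmid at 20 and 40 generations, checking generation zero too.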